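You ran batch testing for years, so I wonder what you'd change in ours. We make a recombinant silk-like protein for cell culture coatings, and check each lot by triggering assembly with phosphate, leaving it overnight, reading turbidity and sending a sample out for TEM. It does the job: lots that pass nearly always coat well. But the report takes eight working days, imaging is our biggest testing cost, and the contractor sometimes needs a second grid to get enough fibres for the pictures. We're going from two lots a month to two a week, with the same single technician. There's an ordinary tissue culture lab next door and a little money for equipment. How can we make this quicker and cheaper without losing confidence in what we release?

I'd release lots on in-house tests and reserve TEM for audits.

1. Keep turbidity, running a retained good lot and a no-phosphate control alongside.
2. Spin the assembled sample and measure supernatant protein to get the fraction assembled.
3. Try 20 µM thioflavin T, which reports beta-sheet assembly in many silks. A basic fluorometer would be my purchase, once a borrowed one shows a signal.
4. Coat triplicate untreated wells and measure one-hour cell attachment next door with crystal violet, against good-lot and uncoated wells. This checks function, since aggregates can pass the other tests.

Run these alongside TEM for about ten lots, including retained and deliberately spoiled material, then set limits and drop redundant tests. Afterwards, send out every tenth lot, borderline results and process changes. Testing both weekly lots together should give release in two to three days.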